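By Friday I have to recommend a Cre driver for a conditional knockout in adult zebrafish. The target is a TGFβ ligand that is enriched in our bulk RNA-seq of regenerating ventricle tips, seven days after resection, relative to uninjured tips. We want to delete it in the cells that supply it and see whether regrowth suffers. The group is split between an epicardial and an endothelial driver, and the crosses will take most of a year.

I must localize the transcript, with erythrocytes among the candidates, before choosing any driver. That means in situ hybridization on day-seven hearts, identifying red cells and vessel walls, with negative controls for autofluorescence. I'll look inside the chamber and clot too.

Fish red cells have nuclei. In adult newts, nucleated red cells express TGFβ1 and accumulate in regenerating limbs, so our enrichment might just reflect more blood in the sample. We could spend a year deleting the gene in the wrong cells, see nothing, and wrongly dismiss the ligand. The idea comes from one newt species and has had mixed support elsewhere, so our own hearts must settle it.

This week I can compare whole blood with injured and uninjured ventricle by qPCR. A positive result means purifying erythrocytes, checking by microscope for leukocytes, and retesting with minus-RT controls.

On Friday I'll recommend waiting for the sections, since resident cells and erythrocytes both remain possible sources. If red cells carry the transcript, they deserve their own functional test, because expression alone doesn't show they're required.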